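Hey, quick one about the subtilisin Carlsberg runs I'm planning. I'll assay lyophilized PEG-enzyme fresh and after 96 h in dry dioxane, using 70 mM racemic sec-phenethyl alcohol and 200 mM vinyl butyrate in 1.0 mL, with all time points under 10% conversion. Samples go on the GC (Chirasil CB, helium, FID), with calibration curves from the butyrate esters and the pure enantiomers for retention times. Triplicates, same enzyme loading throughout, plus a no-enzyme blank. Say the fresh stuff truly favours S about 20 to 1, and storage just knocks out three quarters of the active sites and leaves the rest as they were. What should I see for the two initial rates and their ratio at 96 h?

The R ester is your smallest peak, and at under 10% conversion it shares the injection with a lot of leftover alcohol and vinyl butyrate, so overlap is what I'd think about first. But vinyl butyrate is volatile and comes off early, near the solvent, and the butyrate esters carry four more carbons than the alcohol and should separate comfortably from it on that column. Your standards locate the products, and the no-enzyme blank shows anything the substrates put in those windows. Even at 2% conversion you'd have roughly 0.07 mM R ester, which FID can measure, so I don't expect distortion.

You should see both initial rates fall to about 25% of their fresh values, with the S/R ratio still about 20. If the fresh rates are 100 and 5 in arbitrary units, expect 25 and 1.25 at 96 h. Each rate is proportional to the number of working sites, and that number cancels in the ratio. The stored enzyme will just take about four times as long to reach the same conversion.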